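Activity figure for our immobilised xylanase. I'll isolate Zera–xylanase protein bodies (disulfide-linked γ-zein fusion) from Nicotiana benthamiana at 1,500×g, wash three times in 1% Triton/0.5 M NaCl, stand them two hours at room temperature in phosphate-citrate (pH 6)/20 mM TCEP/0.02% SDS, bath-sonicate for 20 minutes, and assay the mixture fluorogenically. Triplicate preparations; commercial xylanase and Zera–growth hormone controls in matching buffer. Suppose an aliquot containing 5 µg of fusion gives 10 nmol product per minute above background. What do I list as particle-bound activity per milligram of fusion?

The arithmetic is easy enough: 10 nmol per minute divided by 0.005 mg is 2 µmol per minute per milligram. But I need to ask what state the enzyme is in when it reaches the substrate.

Zera protein bodies hold together through disulfide cross-links between the zein domains, helped by hydrophobic packing. They survive Triton and salt because those washes leave the disulfides intact. The next step is quite different. TCEP works well at pH 6, and 20 mM for two hours is ample to reduce accessible cross-links, after which SDS and sonication help pull the chains apart. That amounts to a solubilisation procedure.

Could the particles mostly survive? The SDS is dilute, so some cores may persist, but the label would only hold if nearly all the activity stayed with them. I would expect substantial release of monomers and small oligomers. Those also meet substrate more readily than enzyme buried in a dense particle, so they could contribute more than their share of the signal. Since the whole mixture is assayed, nothing separates the two contributions. The commercial enzyme and growth hormone controls check assay performance and background, but neither shows where the activity resides.

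So I can't list a particle-bound figure from this experiment. I would report 2 µmol/min/mg fusion (2 U/mg on this substrate) as the activity of the reduced, SDS-treated, sonicated preparation, probably largely solubilised and likely to overstate intact-particle activity. For the immobilised figure, I would resuspend washed bodies gently in pH 6 buffer without TCEP or SDS and assay them with mixing. I would also pellet a parallel aliquot after the same incubation, assay its supernatant, subtract that activity, and divide by the mass of fusion in the pellet.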